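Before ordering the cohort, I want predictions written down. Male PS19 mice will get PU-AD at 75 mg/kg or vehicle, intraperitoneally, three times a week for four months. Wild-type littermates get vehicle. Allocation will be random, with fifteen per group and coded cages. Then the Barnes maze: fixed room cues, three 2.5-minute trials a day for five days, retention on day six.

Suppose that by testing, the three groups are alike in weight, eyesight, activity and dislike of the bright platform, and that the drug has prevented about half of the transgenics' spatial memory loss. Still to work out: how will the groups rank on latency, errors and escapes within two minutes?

Latency and timed escapes depend on movement as well as memory, so a drug that sped mice up could mimic rescue. But halving a 60-second latency that way would take roughly double the speed, which is implausible with activity and aversion matched. Errors also provide a check that depends little on speed.

The other risk is running out of range. A mouse moving at roughly 5–10 cm/s can reach a remembered hole in about 10 seconds, while checking holes in sequence might take 30–90. Both beat two minutes, so escape success may approach 100% late in training. Early on, the 150-second cap will compress latency differences. These limits can produce ties, but should not reverse the order, and errors will still distinguish direct approaches from searching.

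I would predict that wild types have the shortest latencies, fewest errors and most escapes within two minutes, with PU-AD transgenics intermediate and vehicle transgenics worst. Expect little separation on day one, then clearer gaps from about day three through retention. The treated group need not fall exactly halfway on each measure, and escape success is the likeliest to show a tie, particularly between treated and wild-type mice.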